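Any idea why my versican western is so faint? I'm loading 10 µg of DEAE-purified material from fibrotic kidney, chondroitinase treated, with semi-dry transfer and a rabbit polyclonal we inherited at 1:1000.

Poor transfer is my first suspect. The large versican cores run at roughly 400 kDa or above even after chondroitinase, and semi-dry blotting moves them badly. In order, I would address these:

- Switch to wet transfer. Use a 3 to 8% Tris-acetate gel and transfer to PVDF overnight at 30 V in the cold, with 0.05% SDS and at most 10% methanol. Keep the top of the gel attached.
- Check the antibody, which may have deteriorated or may not suit your species or isoform. An anti-DPEAAE antibody detects cleaved versican, mainly near 70 kDa. Try 1:250 overnight at 4 °C, or replace it with one against the GAG-beta region.
- Confirm the digestion, because undigested versican barely enters the gel. Remove urea and salt, then use fresh chondroitinase ABC at 0.2 U/mL in Tris-acetate, pH 8, for 3 hours at 37 °C.
- Look in the unfractionated extract and the DEAE flow-through, wash and early salt fractions, since cleaved N-terminal G1 fragments without chains come off before intact versican. If much of your versican is cleaved, a G1 or DPEAAE antibody may give more signal with the extract than with the high-salt pool.

For the quickest diagnosis, run digested and undigested sample beside a positive control, such as digested fibroblast conditioned medium, and stain the gel after transfer. Large proteins left behind implicate transfer, a blank control despite good transfer implicates the antibody, and an unchanged smear implicates digestion. If the control works and digestion is complete, load 30 µg, as smaller proteoglycans may make up much of your sample.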